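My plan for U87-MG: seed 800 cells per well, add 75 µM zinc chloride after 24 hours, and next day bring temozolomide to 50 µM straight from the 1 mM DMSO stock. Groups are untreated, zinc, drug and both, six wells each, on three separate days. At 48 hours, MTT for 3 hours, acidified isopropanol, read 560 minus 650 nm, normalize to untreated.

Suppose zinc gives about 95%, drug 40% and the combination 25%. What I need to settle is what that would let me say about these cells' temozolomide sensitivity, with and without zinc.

Let's start with what goes into the well. Taking a 1 mM stock to 50 µM is a twentyfold dilution, so we add 5 µL per 100 µL of final volume. That makes 5% DMSO, roughly 0.7 M, in the drug and combination wells, with none in the other two groups. We normally keep DMSO around 0.1 to 0.5%. At 5% for two days, we should expect substantial growth arrest and toxicity, easily enough to account for a 60% loss of MTT signal.

Now we can set the drug's timing beside that. Temozolomide breaks down in medium with a half-life of roughly a couple of hours, methylating DNA as it goes. Its important O6-methylguanine lesions generally need about two rounds of replication to cause arrest and death. With U87-MG doubling in roughly 30 to 40 hours, we would expect only a modest effect from 50 µM by 48 hours. The solvent acts throughout, and by slowing division it may even suppress the drug's action.

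For the combination, independent effects would give 0.95 × 0.40, or 38%, against the observed 25%. That looks like sensitization, but cells with solvent-damaged membranes could simply tolerate zinc less well. None of our four groups separates those explanations.

So these numbers would not establish temozolomide sensitivity, with or without zinc. The fall to 40% is likely to be mostly DMSO, and the further fall cannot be assigned to a zinc and drug interaction. We should make a fresh 50 mM stock, giving 0.1% DMSO, and match that solvent in every group. We can then run a dose series, read at about five to seven days or by colony formation, and compare drug with vehicle and the combination with zinc plus vehicle.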